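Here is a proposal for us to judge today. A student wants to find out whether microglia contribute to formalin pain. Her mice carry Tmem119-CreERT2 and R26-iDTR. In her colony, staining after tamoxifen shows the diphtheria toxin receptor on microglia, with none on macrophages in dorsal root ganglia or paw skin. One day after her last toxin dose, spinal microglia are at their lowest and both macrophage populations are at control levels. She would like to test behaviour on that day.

Should we make her wait? Think about what a delay would be for. When the driver is CX3CR1-CreER, tamoxifen switches on the receptor in many macrophages as well as in microglia. A three-week gap takes blood monocytes and paw skin macrophages out of danger, but those in the dorsal root ganglia still die. Since they can promote pain, an immediate test probably mixes two effects. People using that line should aim for day 3, after the ganglia have refilled and before the cord does.

Now look at her mice. She has a different driver, her ganglion macrophages lack the receptor, and their numbers are normal after toxin. The reason for waiting is absent. Borrowing the other line's schedule would gain her nothing and might let microglia return. She is right to test at peak depletion.

So let us walk through an ordinary experiment. First, she gives experimental mice and Cre-negative littermates the same tamoxifen and toxin, following the regimen she has already characterised. That way, side effects of either drug fall on both groups.

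Second, on the day after the last dose, she checks rotarod performance and mechanical and thermal thresholds in the uninflamed paw. A mouse that moves poorly may lick less for reasons unrelated to pain.

Third, she lets the animals settle in the observation chambers, injects formalin into one hind paw and films for an hour. Someone unaware of genotype scores the early and late phases separately.

Fourth, she collects cord, ganglia and skin to document that this cohort was depleted as expected. Behaviour alone never tells you which cells were removed.

Finally, she compares the groups. If the ablated mice lick less and those checks are satisfactory, she can reasonably infer a microglial contribution. She should stop short of calling it spinal, because her driver is active in brain microglia too.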